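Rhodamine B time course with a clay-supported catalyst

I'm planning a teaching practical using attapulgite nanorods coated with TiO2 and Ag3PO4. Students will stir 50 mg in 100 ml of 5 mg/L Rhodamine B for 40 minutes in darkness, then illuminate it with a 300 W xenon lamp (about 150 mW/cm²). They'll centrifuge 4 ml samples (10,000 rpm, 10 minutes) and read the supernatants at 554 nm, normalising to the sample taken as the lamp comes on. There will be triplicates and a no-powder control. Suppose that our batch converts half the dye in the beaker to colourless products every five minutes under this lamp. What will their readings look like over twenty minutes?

Your students will measure only dissolved dye, so the main question is whether the supernatant tracks the total in the beaker. Attapulgite can adsorb Rhodamine B, and anything bound will leave with the pellet. However, 40 minutes of stirring should complete most of that uptake, and normalising at lamp-on removes it from the curve. If a constant fraction stays bound, it cancels exactly: with 30% adsorbed, for example, halving the total still halves the dissolved dye.

Adsorption would distort the shape if it continued rapidly after lamp-on, or if the bound fraction changed greatly as the dye ran out. Your reaction removes about 13% of the remaining dye per minute, and residual uptake after 40 minutes is likely to be far slower. A changing bound fraction could bend the curve somewhat, but a large effect requires the powder to hold much of the dye. Comparing the lamp-on sample with the no-powder control will show how much it holds.

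Fine nanorods that escape centrifugation could also add a scattering background. The original solution should have an absorbance of roughly 1.1 in a 1 cm cell, so a background of 0.01 would matter only slightly, and mainly at the last point. Your spin should clear most of the coated, aggregated powder, and a reading near 700 nm would reveal any haze.

Expect normalised readings of about 1.00, 0.50, 0.25, 0.13 and 0.06 at 0, 5, 10, 15 and 20 minutes, with the pink fading almost completely. A plot of ln(A/A₀) against time should be close to straight, with a slope of about −0.14 per minute, while the no-powder control stays near 1. Have students keep their tubes dark until they are read, so that each sample reflects its collection time.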